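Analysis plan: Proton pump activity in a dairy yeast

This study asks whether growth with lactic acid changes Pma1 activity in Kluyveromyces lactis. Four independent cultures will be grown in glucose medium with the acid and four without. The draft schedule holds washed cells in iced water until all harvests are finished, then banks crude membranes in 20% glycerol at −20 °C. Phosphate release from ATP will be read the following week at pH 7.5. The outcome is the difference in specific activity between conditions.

Sample eligibility. The schedule will be changed so that the primary analysis uses only unstarved cells whose membranes are assayed on the day they are made. A wait in water starves cells of glucose and can leave about a fifth of the pump's activity. Freezer storage can halve that again despite glycerol. Both groups could then fall below detection and appear falsely alike. Portions for protein determination and gels will be removed before any freezing.

Measurements. Each preparation will have replicate wells containing no inhibitor, 400 µM vanadate or 40 µM oligomycin. Every assay day will include both growth conditions and a fresh, unstarved baker's yeast control.

Working range. Expected phosphate in nmol equals specific activity × mg protein × minutes. Assuming 100 nmol/min/mg, 0.010 mg incubated for 60 minutes at 30 °C yields 60 nmol. Standards will span 0–100 nmol and include 2, 4 and 8 nmol.

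Endpoint. Pma1 activity will be vanadate-sensitive activity minus oligomycin-sensitive activity, each measured as the drop from the uninhibited rate. Vanadate sensitivity alone is inadequate because background ATPases can supply all of it. The correction assumes that no oligomycin-resistant transporter contributes. We will report the difference between group means with a confidence interval, treating cultures as replicates.

Weak signals. Any stored material will be piloted first. Corrected values within replicate scatter will be reported as undetectable, and new membranes will be prepared. We will not extend incubations to rescue them, since background accumulates too.

Uncertainty. The expected losses come from a single baker's yeast lineage and may differ in K. lactis. They do not distinguish freezing injury from time in storage. We will therefore split one preparation and assay it fresh and thawed, repeating this check if we adopt purified membranes, −80 °C storage or a pH near 6, any of which may give more activity.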